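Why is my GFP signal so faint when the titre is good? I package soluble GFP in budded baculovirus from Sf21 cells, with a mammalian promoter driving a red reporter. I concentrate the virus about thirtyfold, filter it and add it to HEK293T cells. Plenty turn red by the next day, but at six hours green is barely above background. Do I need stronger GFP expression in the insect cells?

Suspect your filtration first. Passing concentrated baculovirus through a membrane can cripple protein delivery yet spare gene delivery, possibly by tearing the envelope that holds the GFP.

Make a fresh batch, filtering only the dilute, clarified supernatant (0.45 µm PVDF). Then pellet, resuspend gently and aliquot under aseptic conditions, and culture a sample to check for contamination.

To confirm the diagnosis, filter one concentrated aliquot and compare it with an untouched one at equal, non-saturating transducing units per cell. Weaker green at six hours with matching red at 24 indicates lost cargo.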